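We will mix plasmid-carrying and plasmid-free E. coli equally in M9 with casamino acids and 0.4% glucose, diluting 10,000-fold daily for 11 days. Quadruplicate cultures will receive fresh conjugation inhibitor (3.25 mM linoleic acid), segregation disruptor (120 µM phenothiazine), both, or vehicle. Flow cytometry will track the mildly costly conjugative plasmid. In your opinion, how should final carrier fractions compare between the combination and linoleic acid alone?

Let's follow the plasmid. We start with half the cells carrying it, and each 10,000-fold dilution allows about 13.3 generations, giving roughly 146 overall. Carriers lose ground through slower growth and through daughters that miss the plasmid, while conjugation recruits new carriers. Linoleic acid reduces that recruitment. Phenothiazine increases loss, and with transfer suppressed, the cured cells are less likely to be reinfected.

We should also follow the drugs. At 3.25 mM, linoleic acid forms droplets or aggregates, roughly 0.1% of the volume, which could soak up hydrophobic phenothiazine. Rough partitioning suggests they might hold nine-tenths of it, leaving around 10 µM free. However, phenothiazine's water solubility is itself only of that order, so the droplets would largely hold material that was otherwise undissolved. They also exchange with the water, and we replenish both compounds daily. The effect may be weakened, but losing our predicted ordering would require it to be almost abolished. An extra loss of just 0.5% per generation roughly halves the final odds of carriage.

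Next we ask whether linoleic acid alone could leave nothing to compare. With transfer completely blocked, an illustrative cost of 1 to 2% per generation leaves about 19 to 5% carriers, and residual transfer leaves more. A cost nearer 5% could push both arms to the detection limit, in which case we would see the difference at earlier days. With a mild cost and partial inhibition, a measurable remainder is likelier. At the cytometer, droplets could be counted as plasmid-free cells, but dilution and gating against cell-free medium should handle this, and both arms contain the same lipid load.

We should expect a lower final carrier fraction with the combination than with linoleic acid alone, probably by severalfold and possibly approaching elimination. The exact gap depends on the plasmid's cost and transfer rate, but increased loss together with reduced reacquisition should clear it faster.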